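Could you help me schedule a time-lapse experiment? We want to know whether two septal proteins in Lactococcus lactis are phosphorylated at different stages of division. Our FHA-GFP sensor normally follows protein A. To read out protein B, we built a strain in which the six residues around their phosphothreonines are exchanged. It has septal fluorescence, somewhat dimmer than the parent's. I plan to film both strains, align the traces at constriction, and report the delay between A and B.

A delay calculated now could compare protein A with itself. A may still recruit the sensor after the exchange, and a dimmer signal crosses your detection threshold later, creating an apparent lag. The domain might grip a second surface on A, or A might supply most of the accessible phosphothreonine. Establish the signal's source before filming.

1. In both strains, change each candidate's phosphorylated threonine to alanine separately. This is the decisive control. If the exchanged strain's signal needs A's threonine but not B's, you are still watching A. Check morphology in your filming medium, since defects can depend on it.
2. Confirm that both chimeras are phosphorylated. Otherwise, absent recruitment tells you nothing about recognition.
3. Try FHA domains with different peptide preferences. If all follow A, suspect its abundance, accessibility or slow dephosphorylation.
4. Model the sensor with each complete phosphoprotein, for example in AlphaFold3. Compare interfaces and predicted aligned errors, because both may dock with similar confidence. Seek contacts unique to A, including outside the usual binding loops.
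5. Alter a candidate contact in A, in the sensor, and in both. A non-recruiting FHA homolog can supply replacement loop residues. Reduced signal from either side supports the model. Verify unchanged phosphorylation and sensor abundance, and look for bright aggregates, which can mimic lost binding.
6. In cells lacking A's phosphosite, screen other domains or give B the secondary surface along with the motif. Removing A's site alone may reveal nothing. Require any new signal to depend on the kinase and B's threonine, then restore A's site and retest, since you want normal division timing.

Both retargeting routes are unproven, and the explanations rest on limited imaging and modeling. If no sensor passes, measure phosphorylation of both proteins biochemically, in synchronized cells if feasible, and report no delay from these movies.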